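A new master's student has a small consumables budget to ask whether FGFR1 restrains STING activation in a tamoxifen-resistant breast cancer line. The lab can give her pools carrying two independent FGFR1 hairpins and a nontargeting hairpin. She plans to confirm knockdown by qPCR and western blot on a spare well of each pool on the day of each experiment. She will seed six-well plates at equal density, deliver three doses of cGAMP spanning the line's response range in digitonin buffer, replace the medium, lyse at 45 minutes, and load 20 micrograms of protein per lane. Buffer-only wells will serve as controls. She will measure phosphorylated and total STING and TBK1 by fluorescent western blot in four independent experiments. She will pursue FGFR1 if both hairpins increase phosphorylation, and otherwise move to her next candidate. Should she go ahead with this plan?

The most serious risk in a test of restraint is a ceiling on the response. If cGAMP drove nearly all available STING into the active state, removing a brake could show no effect. Three doses spanning this line's response range address that, since the lower doses leave room for an increase. Timing raises a similar question, because activated STING is eventually degraded, but 45 minutes is probably early enough to precede substantial loss. The total STING signal will also help distinguish stronger activation from simply having more protein to activate.

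Delivery and material are unlikely to be limiting. Digitonin bypasses cGAMP transporters that might differ between pools, and replacing the medium limits the leakage of ATP needed for phosphorylation. Buffer-only wells will show whether permeabilization or knockdown alone raises the signal. FGFR1 depletion could slow growth, but equal seeding and equal protein loading should absorb modest differences, and a reasonably confluent well normally yields several times the 20 micrograms required. Fluorescent detection suits the phosphorylated-to-total comparison.

Hairpin pools can lose their knockdown with passage, particularly if the cells depend on the target, but checking RNA and protein on each experimental day would catch that. Requiring two independent hairpins to agree makes an off-target explanation much less likely. A small effect, or one sustained by residual FGFR1, could still be missed, so a negative result would lower the candidate's priority without excluding a role. That is an acceptable risk when a small budget must cover further candidates, and rescue constructs, inhibitors or a time course would spend it on questions that matter mainly after a positive result.

She should go ahead as planned. Four independent experiments with these controls are a sound basis for deciding whether to pursue FGFR1 or move on.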